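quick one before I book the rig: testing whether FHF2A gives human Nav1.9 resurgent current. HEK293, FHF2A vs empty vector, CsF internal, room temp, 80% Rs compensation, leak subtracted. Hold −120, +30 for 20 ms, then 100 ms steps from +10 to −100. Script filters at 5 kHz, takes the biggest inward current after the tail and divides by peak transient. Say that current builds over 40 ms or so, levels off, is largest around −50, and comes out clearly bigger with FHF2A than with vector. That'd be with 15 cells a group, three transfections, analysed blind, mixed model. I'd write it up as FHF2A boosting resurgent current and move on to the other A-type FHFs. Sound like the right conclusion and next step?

Your script measures the largest inward current after the tail, whatever opened the channels. Resurgent current means something narrower: channels blocked while open at +30 mV conduct again as the blocker leaves on repolarisation. That normally produces a rise followed by a decay, as the unblocked channels inactivate or close.

The recording conditions worry me little. Series resistance error should be modest for a small, slow current at 80% compensation, and caesium suppresses most potassium current. Fluoride shifts Nav1.9 gating negative, but both groups get it. Picking a maximum at 5 kHz can inflate the ratio in poorly expressing cells, although noise would not create a smooth rise over 40 ms.

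The waveform is harder to dismiss. Nav1.9 gates slowly and carries substantial persistent current, with activation and availability overlapping roughly where your signal is largest. Channels inactivated at +30 mV could simply recover partway at −50 mV and settle into that standing current, building and levelling off with no blocker involved. FHF2A can shift inactivation towards positive voltages, which could enlarge this plateau relative to the transient. Linear leak subtraction would leave it intact, and the vector comparison would show only that FHF2A changes gating. Very slow unblocking remains possible, but 100 ms without decay cannot establish it.

I would hold off on both the resurgent label and the other FHFs, because I am fairly confident this protocol risks counting persistent current as resurgent. Make two changes in the same booking. First, in each cell of both groups, add steps straight from −120 mV to the same test voltages, running both protocols long enough to see any decay, perhaps 500 ms. Second, have the script measure the prepulse-dependent excess over that direct-step current at matched times. An excess that rises after the tail, then decays, and is larger with FHF2A would support your interpretation. If the traces simply converge without an overshoot, report enhanced persistent or window current.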